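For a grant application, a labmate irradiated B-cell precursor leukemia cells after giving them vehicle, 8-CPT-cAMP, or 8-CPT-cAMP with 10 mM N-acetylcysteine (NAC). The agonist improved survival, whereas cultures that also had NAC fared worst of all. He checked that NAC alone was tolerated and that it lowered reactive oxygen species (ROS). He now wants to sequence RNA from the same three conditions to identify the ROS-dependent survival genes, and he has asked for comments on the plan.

The sequencing should wait, because his comparison is likely to yield genes that reflect a toxic drug interaction. NAC and 8-CPT-cAMP together cause extensive apoptosis in these cells even without irradiation. Survival below that with radiation alone is a warning, since simply cancelling protection should return it to about that level.

Neither of his checks addresses this. The toxicity needs both compounds, and it appears to be separate from ROS removal, as ascorbate scavenges without producing it. Less NAC is not an established remedy. He should rebuild the premise as follows.

1. Switch to ascorbate, and compare unirradiated cultures given vehicle, agonist, scavenger and both for 24 hours. This is the decisive control. If the pair is clearly more lethal than its components, he must pick another scavenger, because deducting the extra deaths will not restore a valid comparison.
2. Incubate cells at 4 × 10⁵ per mL with 100 μM ascorbate for one hour, then with 100 μM 8-CPT-cAMP for 45 minutes, keeping all four treatments. Irradiate half of each culture. For REH cells, 10 Gy is suitable.
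3. Assay ROS with CellROX Green two hours afterward. Include a 30-minute exposure to 25–50 μM hydrogen peroxide, with and without ascorbate, and make sure that ascorbate also lowers the treatment-induced signal.
4. Score propidium iodide uptake at 24 hours, looking first at the unirradiated pair.
5. If that culture is healthy, express killing as 1 − (irradiated viability / corresponding unirradiated viability). The decrease produced by the agonist is the protection, which he should calculate with and without ascorbate.

If ROS and protection decline together, and another compatible scavenger agrees, he can sequence using ascorbate and matched unirradiated controls. If protection survives the fall in ROS, which is quite plausible, he has no basis for a list of ROS-dependent survival genes. The application should then ask how cAMP protects the cells without assuming a role for ROS.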